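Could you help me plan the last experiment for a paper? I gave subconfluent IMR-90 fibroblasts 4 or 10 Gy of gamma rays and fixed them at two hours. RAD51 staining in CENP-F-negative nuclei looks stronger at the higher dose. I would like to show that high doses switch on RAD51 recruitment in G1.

The usual next step is an EdU pulse to exclude S phase, but that misses cells irradiated in G2 or mitosis that then divide into G1. Even 10 Gy does not guarantee that the checkpoint holds them.

Repeat both doses and the sham with vehicle or 50 ng/mL nocodazole, maintained from an hour before irradiation until fixation. Compare sham-subtracted RAD51 signal in 2N nuclei lacking CENP-F and EdU. Claim G1 recruitment only if it persists with division blocked. If it vanishes while S/G2 foci remain, you were probably scoring damaged daughters.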